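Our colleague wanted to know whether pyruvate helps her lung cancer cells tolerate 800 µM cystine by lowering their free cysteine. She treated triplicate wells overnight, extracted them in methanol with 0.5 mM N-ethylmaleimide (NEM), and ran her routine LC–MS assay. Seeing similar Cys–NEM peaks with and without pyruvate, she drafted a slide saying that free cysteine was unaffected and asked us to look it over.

The slide's conclusion does not follow. Even this little NEM draws cysteine back out of its reversible pyruvate adduct, so the assay counts bound cysteine as free and can erase the very difference she is seeking. She should harvest fresh wells in plain 80% methanol and compare 1DC and 3GC, the stable conjugates formed inside cells between cysteine and triose phosphates, against labelled standards. If these surrogates decrease while triose phosphates and conjugate export hold steady, that supports lower free cysteine. Her present data describe only the total available pool.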